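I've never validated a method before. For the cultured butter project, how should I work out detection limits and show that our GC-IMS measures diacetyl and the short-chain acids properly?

Validate by spiking known amounts into butter, because fat and pH strongly affect what reaches the headspace. Diacetyl should be manageable, but short-chain acids tail, carry over and respond weakly (acetic acid can go undetected at hundreds of mg/L), so first spend a day checking that you can see them at the levels you expect.

Use fresh sweet cream butter with matching salt content as your low background matrix. Start with 1 g in a 20 mL vial for 20 minutes at 50 °C. For acids, use separate vials with saturated salt solution acidified to about pH 2. Heat can convert acetolactate in cultured butter into diacetyl, so check whether longer incubation inflates the calculated concentration.

Confirm each peak with its own standard, and check that diacetyl is resolved from its neighbours. On a 5%-phenyl column, diacetyl and ethyl acetate can mimic acetic acid's peaks. Some setups resolve them, so run all three separately on yours. Then spike sweet cream butter, at matched pH, with at least as much acetic acid as your samples contain. If the supposed acid peaks don't appear or grow, they're probably something else. If diacetyl overlaps the acid, try a polar column or, if your instrument allows, a drift tube near 120 °C, then rerun the standards.

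Prepare an unspiked sample and six to eight calibration levels in triplicate. GC-IMS response curves as dimers form, so use a narrow range or a curved fit, and treat monomer and dimer consistently. Standards should calculate back to within 15% of their true values, or 20% at the bottom.

For limits, prepare ten separate vials near the lowest visible level and calculate the standard deviation of their measured concentrations. Three times that estimates the detection limit, and ten times estimates the quantification limit. Confirm the latter with fresh spikes. If the butter's background is too high, use refined oil with 16% water and report the limits as coming from a substitute matrix.

Next, spike cultured butter at low, middle and high levels, with five replicates on each of three days. Set your criteria beforehand: 80 to 120% recovery and relative standard deviation below 15% are reasonable. Also check a blank after the top standard, and stability over your longest autosampler wait. If recovery varies between butters, use standard addition.

Finally, compare about ten butters with an independent method such as GC-MS. If the acids fail, measure them by extraction and GC-FID, and keep GC-IMS for diacetyl.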